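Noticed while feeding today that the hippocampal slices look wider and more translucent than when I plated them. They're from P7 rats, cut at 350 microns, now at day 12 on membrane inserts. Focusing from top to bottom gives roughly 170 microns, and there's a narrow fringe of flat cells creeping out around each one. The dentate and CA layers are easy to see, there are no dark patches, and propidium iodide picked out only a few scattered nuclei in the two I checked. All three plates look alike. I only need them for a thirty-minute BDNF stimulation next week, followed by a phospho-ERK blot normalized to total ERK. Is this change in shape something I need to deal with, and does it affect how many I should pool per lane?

No, that's how healthy slices should look at day 12. They normally flatten from 350 microns to around 150, spreading and clearing as the debris from cutting is removed, and the fringe is glia migrating onto the membrane. Distinct layers, no dark patches and only scattered propidium iodide staining all say they're doing well, so keep feeding as usual.

You don't need to pool extra slices either. Much of the thinning is spreading, and normalizing to total ERK takes care of modest differences in tissue amount. I'd pool three or four slices from one insert per sample, in about 100 microliters of cold RIPA with protease and phosphatase inhibitors. That should comfortably give you 10 to 20 micrograms per lane, with enough for a repeat. Two slices in half the volume usually suffice if you're short, and a BCA assay on a spare insert this week will confirm the yield. Take control and BDNF inserts from the same pups where possible.

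For the stimulation, 100 ng/mL BDNF is a sensible starting point. Add it to the medium underneath and put a little of the same warm medium on top, because BDNF penetrates tissue slowly. Handle the vehicle inserts identically, since fresh medium and mechanical disturbance can both activate ERK. For the same reason, avoid feeding during the preceding 24 hours and make up the treatments in the slices' own conditioned medium. If basal phospho-ERK proves high, try a few hours without serum beforehand.

Stagger the inserts by a few minutes so each gets exactly thirty. Rinse quickly in ice-cold PBS, then scrape the slices straight into lysis buffer, or cut out the membrane and drop it in with the tissue attached. Sonicate briefly and spin to clear.

Block with BSA, and probe for phospho-ERK before total ERK if you're stripping the membrane. The bands run at 42 and 44 kDa, so keep actin off that channel.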